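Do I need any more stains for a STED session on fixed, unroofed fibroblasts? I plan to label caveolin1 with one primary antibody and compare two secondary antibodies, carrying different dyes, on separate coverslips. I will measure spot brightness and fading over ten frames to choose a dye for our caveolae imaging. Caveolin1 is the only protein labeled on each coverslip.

A hasty overlap count can put a protein at caveolae when it barely accumulates there. On fibroblast membranes, an overexpressed dynamin2 mutant that mainly marks clathrin sites overlaps nearly the same fifth of caveolae as truly caveolar EHBP1. That is why assigning a partly overlapping protein calls for a clathrin channel, a chance comparison and confirmation.

You are labeling caveolin1 alone and assigning nothing else to caveolae, so the problem does not arise. Match acquisition conditions, subtract background, and compare brightness and fading across several cells. Go ahead without extra stains and choose the dye that keeps the most usable signal.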